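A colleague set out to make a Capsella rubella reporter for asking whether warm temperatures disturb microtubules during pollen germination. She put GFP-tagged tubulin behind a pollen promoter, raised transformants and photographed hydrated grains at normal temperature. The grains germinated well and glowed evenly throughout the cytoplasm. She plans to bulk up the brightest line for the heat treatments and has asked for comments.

Try LAT52::mCherry-MBD, an N-terminally tagged MAP4 microtubule-binding domain, before bulking anything. In the related Arabidopsis, tagged tubulins give a similar glow in grains that do contain microtubules, and neither native promoters nor EB1 fusions solve it. MBD labels both grains and tubes there. Extra brightness is unlikely to reveal anything.

Choose moderate expressers with normal germination, growth and fertility. Findings differ among labs and may not transfer to Capsella, so check both stages against anti-β-tubulin staining of wild-type pollen, rejecting lines with excess bundling.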